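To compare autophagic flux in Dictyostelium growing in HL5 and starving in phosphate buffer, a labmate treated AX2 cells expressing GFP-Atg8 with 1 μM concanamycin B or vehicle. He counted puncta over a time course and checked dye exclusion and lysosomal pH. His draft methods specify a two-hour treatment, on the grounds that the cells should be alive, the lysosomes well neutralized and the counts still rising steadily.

All three criteria can be met while the drug adds puncta unrelated to autophagy. To see when that begins, he needs cells that cannot make autophagosomes.

I would put the same reporter into a matched atg1 knockout and sample both strains, in both media, at 30, 60, 90 and 120 minutes. He should aim for about 200 cells per group and time across three independent experiments, then calculate Δ as mean puncta with drug minus mean puncta with vehicle. Aggregates already present in the knockout are no objection, because only its change matters.

Impaired lysosomes and a reliably positive AX2 Δ mark the earliest usable time. The onset of a knockout response marks the latest, unless saturation or poor health comes first. Starving knockouts need particular watching.

He should choose one intervening time that suits both media and confirm there that the confidence interval for knockout Δ rules out a consequential effect. Weaker accumulation and unfinished neutralization are acceptable costs, provided he reports flux as relative. If the limits leave no gap, he should change the dose or drug.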